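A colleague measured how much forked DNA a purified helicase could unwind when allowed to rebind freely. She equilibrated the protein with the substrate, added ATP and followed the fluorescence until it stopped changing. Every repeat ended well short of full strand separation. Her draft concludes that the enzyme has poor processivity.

That conclusion is premature, because letting a helicase meet DNA before ATP can cut its plateau roughly in half. She should preincubate the protein with ATP and magnesium for five minutes, start with DNA, and run her original sequence alongside at identical final concentrations, temperature and incubation time. If the plateau rises, the earlier ceiling depended on her procedure. The effect is documented for just one enzyme, so only this comparison will tell her whether it applies. Matching plateaus would send her on to reannealing, inactivation and ATP depletion.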